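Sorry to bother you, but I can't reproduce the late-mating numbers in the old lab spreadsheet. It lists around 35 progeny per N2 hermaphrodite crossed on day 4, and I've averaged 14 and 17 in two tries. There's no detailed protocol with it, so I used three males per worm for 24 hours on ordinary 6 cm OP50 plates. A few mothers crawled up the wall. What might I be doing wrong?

My best bet is inefficient mating, since three males on a full lawn can easily miss an old hermaphrodite. Use five to eight day 1 males, picked as L4s the day before, on a central 5 to 10 mm spot of OP50. Count progeny until laying stops.

The spreadsheet may also have excluded lost or unmated mothers, so recalculate without yours. Check its temperature and definition of day 4 if anyone remembers, because one day matters a lot at this age. Ask about FUdR too, since 25 µM for a day from late L4, then withdrawn, may increase late mated broods. If they used it, test with and without.

Next time, compare both mating setups at 20°C with 15 mothers each, adding a group one day younger. Broods with about half males confirm mating. Many broods without males point to mating failure, while uniformly small mated broods point to age. If numbers stay low, thaw fresh N2 and trust your own baseline.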